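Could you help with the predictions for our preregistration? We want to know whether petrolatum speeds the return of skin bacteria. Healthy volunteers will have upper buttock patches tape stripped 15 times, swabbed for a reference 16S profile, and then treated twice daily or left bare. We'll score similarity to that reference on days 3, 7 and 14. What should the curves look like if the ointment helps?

The curves depend on their target, and yours is defined at the moment of greatest depletion. A sample emptied of its subject can still yield a profile, because stray material from handling and reagents is all there is to read.

Skin bacteria sit mainly in the layers you will peel away, and on the upper buttock their DNA can be undetectable after about 15 strips. Your references would then probably fail or reflect contamination. Both curves could stay low whether or not petrolatum helps, and you might dismiss a useful treatment.

Make the wounds with 15 strips, but take the deep reference at about 10. Not every lab finds the same limit, so first compare 16S qPCR loads at 0, 5, 10 and 15 strips with air-exposed swabs, and adopt the deepest level that reliably exceeds them. On day 0, sample the surface and each reference depth on separate patches of the opposite buttock. Prepare a treated and a bare wound for every visit, and preregister distances to both the surface and deep references.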